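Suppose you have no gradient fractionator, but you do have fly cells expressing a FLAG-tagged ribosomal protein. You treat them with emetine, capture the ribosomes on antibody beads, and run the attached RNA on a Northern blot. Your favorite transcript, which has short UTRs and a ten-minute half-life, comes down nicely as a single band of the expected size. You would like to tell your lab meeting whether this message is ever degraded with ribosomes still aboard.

In a steadily transcribing cell, intact messages are replaced as fast as they are lost, while half-digested ones exist only fleetingly. Your beads sample that lopsided population just as a gradient would, so a single band tells you little about where decay happens.

What you can change is the population. Add actinomycin D at 5 µg/mL and wait one half-life, ten minutes here. Old messages keep entering decay, and new ones stop coming. Now add emetine at 100 µg/mL, without washing, to lock the ribosomes in place. Ten minutes later, harvest and do your pulldown. You are looking for shorter RNAs that light up with a 3′ coding probe only, and that don't come down from untagged cells.

Why not wait longer? Because what survives goes as 2^(−t/half-life). One half-life leaves you half, but four leave a sixteenth.

The evidence for this timing is limited and comes from gradients, so try a shorter wait and emetine alone alongside it. And remember that you enriched those fragments on purpose. You cannot quote their abundance as the normal level.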